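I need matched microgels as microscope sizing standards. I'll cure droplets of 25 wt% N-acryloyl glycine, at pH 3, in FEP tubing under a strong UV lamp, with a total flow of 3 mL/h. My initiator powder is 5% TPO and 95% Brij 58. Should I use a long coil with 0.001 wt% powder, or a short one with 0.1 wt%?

Most people would fear that so little initiator cannot overcome dissolved oxygen, but at your monomer concentration, gelation depends little on loading.

My concern is buying speed with excess reagent, since an overdriven process often returns less of what you want. When ketones in natural organic matter are chemically labelled, a large excess lowers the yield, nobody knows why, whereas longer reaction raises it.

Your excess would cost uniformity. At 0.1 wt%, expect sizes too scattered for standards, probably because the powder's surfactant makes the stream jet.

Take the long coil, because 0.001 wt% cures your mixture given about 20 minutes. At your flow, that requires 1 mL of illuminated tubing. Disperse 10 mg of powder in 10 g of water and use 10 mg per gram of aqueous phase. Should you see debris or turbidity, add tubing before adding powder.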